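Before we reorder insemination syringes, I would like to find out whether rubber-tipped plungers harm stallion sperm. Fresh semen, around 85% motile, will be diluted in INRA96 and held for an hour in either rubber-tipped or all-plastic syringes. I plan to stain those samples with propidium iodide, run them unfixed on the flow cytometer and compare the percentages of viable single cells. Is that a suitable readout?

Your sperm will be in INRA96 milk extender, and that decides it. Live propidium iodide staining puts viability roughly 20–30 percentage points below motility when highly motile stallion sperm are in Hanks' solution with lactate, pyruvate and albumin. In INRA96 that deficit is absent, so high motility gives you no reason to fix and disperse the cells.

Split each ejaculate between the syringe types, stain as usual and count dye-negative single sperm as viable. Go ahead with your readout and compare the syringes within each ejaculate.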